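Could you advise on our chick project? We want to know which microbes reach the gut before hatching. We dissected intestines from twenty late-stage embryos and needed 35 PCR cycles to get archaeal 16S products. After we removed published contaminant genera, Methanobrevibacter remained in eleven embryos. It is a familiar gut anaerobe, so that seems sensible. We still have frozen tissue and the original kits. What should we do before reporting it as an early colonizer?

Find out whether your procedure yields Methanobrevibacter without an embryo. Methanogens can appear in extraction blanks, and the lists you used mostly catalog bacteria, so passing them proves little, even for a plausible gut organism. Re-extract tissue alongside mock dissections and blanks from the original kit lots. Sequence everything, including no-template reactions and bandless blanks, with your archaeal primers. Before filtering, compare exact variants by count and prevalence. Those recurring only in tissue probably came from the embryos, while those equally common in controls are possible contaminants. New blanks only partly clear the old run, so base your claim on the repeat.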